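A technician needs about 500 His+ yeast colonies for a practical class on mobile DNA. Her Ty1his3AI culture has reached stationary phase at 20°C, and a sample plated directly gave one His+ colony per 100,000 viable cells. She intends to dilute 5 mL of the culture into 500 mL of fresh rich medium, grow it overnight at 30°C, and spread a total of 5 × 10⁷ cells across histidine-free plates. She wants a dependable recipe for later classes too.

The overnight growth lies between the frequency she measured and the plating that relies on it.

**Question 1. Should she expect 500 colonies?**

She should expect fewer. Although insertions are inherited and 30°C suppresses new events, the His+ share of a mixed population declines as the cells double. A fitness cost of Ty1 activity is the likely cause, though it has not been proved. Her old frequency therefore overestimates what the regrown culture will deliver.

**Question 2. What should she do if the timetable requires regrowth?**

She should plate the planned 5 × 10⁷ cells, plus sets with three and ten times as many. These amounts are only brackets, so she should also calibrate her strain.

She plates on selective and rich media before and after regrowth, dividing His+ counts by viable counts, corrected for dilution, to get f0 and f1. She calculates g = log2(final viable density / viable density just after dilution). Both densities must come from colony-forming units, because many stationary cells never restart and the survivors double more than the dilution suggests.

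Retention per doubling is w = (f1/f0)^(1/g). For similar regrowths, she should plate about 500/(f0 × w^g) viable cells.

**Question 3. What recipe is better, especially if later classes compare rates?**

She should plate growing cultures with no outgrowth, since early stationary cultures can give apparent rates roughly six times lower. Using starters raised at 30°C, she inoculates independent cultures at 5,000 cells/mL and grows them at 20°C. She chooses a mid-exponential target from growth curves, such as 10⁷ cells/mL, and allows each strain its lag plus eleven doubling times. When the measured density reaches that target, she plates immediately, using larger volumes if more colonies are needed. Students should report apparent rates with phase and doublings.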